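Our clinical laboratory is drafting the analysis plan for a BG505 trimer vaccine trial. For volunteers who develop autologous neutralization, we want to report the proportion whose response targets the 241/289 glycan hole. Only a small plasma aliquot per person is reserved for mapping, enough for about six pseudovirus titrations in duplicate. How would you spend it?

Use the parent, S241N, P291S, T465N, N339A and the 357–360 mutant. Above all, do not define your endpoint by P291S alone. That 289-glycan knock-in eliminates neutralization by certain guinea pig C3/V4 antibodies, which bind outside the hole. People may or may not make similar antibodies, so your plan should be able to detect them.

Run VRC01 against all six viruses and look into any marked potency shift. As a provisional cutoff, define loss as less than half the parent titer.

A volunteer's profile supports the hole when activity drops against S241N but holds against both N339A and the 357–360 mutant. Reserve material for electron microscopy of the bound antibodies, since some fusion-peptide antibodies are also sensitive to S241N.

Withhold the hole label from every other profile. A drop at 357–360 alone means "C3-region", as both C3/V4 and C3/465 antibodies are affected, and an isolated T465N or P291S drop leaves the epitope undetermined.

Write the combined profile, with footprint confirmation, into the plan as your endpoint.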